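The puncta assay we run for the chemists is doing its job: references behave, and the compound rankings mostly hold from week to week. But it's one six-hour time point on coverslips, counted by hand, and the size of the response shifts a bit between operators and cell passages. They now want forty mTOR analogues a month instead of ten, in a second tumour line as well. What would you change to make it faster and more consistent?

I'd move the same assay into 96-well imaging plates, count automatically, and report potency against a reference on every plate. The biology works, so keep the six-hour time point and your current LC3 label. Automated counting removes scoring differences, while normalisation absorbs much of the drift in response size.

Start at around 8,000 cells per well, aiming for 60–70% confluence at fixation. Run eight-point, threefold dilutions with constant DMSO, ideally 0.1%, and fill the outer wells with buffer. Six compounds per plate leaves twelve wells for vehicle and 250 nM Torin 1 controls, so forty compounds in two lines takes fourteen plates per run. Repeat on a second day, and include a full reference curve each time. If you have liquid handling, 384-well plates cut that to about four.

Image at 20x or 40x, collect at least 500 cells per well, and measure puncta area per cell in CellProfiler or the instrument's software, with settings locked for each line. Report EC50 and maximum response as a percentage of Torin, since rapalogues can be potent yet give only partial responses. Nuclear counts will flag toxicity for free.

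For passage drift, freeze a large bank of each line, use a window of about ten passages, and fix the interval between feeding and dosing. Before switching, have two operators run ten previously ranked compounds, looking for similar rankings and a Z′ around 0.5.

Pilot the second line with your references at two densities, with and without 100 nM bafilomycin A1, before deciding what counts as active. If its basal autophagy is high, active compounds may lower puncta by speeding their clearance. Check that bafilomycin added with the drug prevents any fall, and rank by phosphorylation in that line if the direction varies with dose. Use the same bafilomycin check on leading compounds, as weakly basic analogues can raise puncta by impairing lysosomes.

Without an automated microscope, a GFP-LC3-RFP reporter read by flow cytometry is a good alternative, once you've made the lines. If the chemists mainly need mTOR potency, a plate-based phospho-S6 or phospho-4E-BP1 assay is simpler still, and you could reserve puncta for the best ten.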